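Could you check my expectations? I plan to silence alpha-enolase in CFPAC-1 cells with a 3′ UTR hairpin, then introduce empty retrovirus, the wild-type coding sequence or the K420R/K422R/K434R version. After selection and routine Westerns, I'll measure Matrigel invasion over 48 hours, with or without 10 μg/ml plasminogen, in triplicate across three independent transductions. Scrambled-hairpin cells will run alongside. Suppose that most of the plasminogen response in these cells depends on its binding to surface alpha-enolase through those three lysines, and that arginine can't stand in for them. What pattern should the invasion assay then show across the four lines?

You should see a strong plasminogen boost in the scrambled cells and the wild-type rescue, and only a small one in the empty-vector and triple-mutant lines. Without added plasminogen, I'd expect the four to be much closer together.

The hairpin targets the 3′ UTR, so it removes the endogenous message and spares both introduced coding sequences. Empty vector leaves the cells short of surface enolase, and most of the response goes. Wild type puts the binding sites back, restoring the response roughly in line with its expression. The mutant supplies protein without the lysines that you're supposing are essential, so it should resemble empty vector. Any remaining boost would come from residual endogenous enolase and other plasminogen receptors.

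Could the mutant fail just because it is unstable or never reaches the surface? These are three charge-preserving changes near the C-terminus, so gross misfolding seems unlikely, and your Westerns will show whether it accumulates like wild type. They won't report surface delivery, but there's no particular reason to expect that to fail, and on your premise the mutant couldn't restore binding even when properly displayed. The prediction is the same either way.

Compare each line's ratio of invasion with and without plasminogen, taking the three transductions as your replicates. The order should be scrambled ≈ wild type > mutant ≈ empty vector.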